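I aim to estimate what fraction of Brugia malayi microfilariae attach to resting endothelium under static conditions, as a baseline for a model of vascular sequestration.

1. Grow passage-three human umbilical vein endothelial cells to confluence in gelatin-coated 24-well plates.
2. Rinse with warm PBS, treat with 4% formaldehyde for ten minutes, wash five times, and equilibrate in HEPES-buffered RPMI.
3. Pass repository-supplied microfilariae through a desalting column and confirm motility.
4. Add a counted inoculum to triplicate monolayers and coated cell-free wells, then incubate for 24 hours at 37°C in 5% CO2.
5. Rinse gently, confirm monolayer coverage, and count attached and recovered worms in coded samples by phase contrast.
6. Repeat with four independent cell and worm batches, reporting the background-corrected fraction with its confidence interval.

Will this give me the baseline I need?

A microfilaria settling into one of these wells meets a crosslinked, dead cell surface and then spends a day in medium with no stated serum. The question is whether that encounter resembles the one it has in a vessel.

Several possible problems seem minor. Five washes and equilibration should remove most free formaldehyde, making poisoning unlikely. Microfilariae generally tolerate a day in RPMI, and your motility check covers damage from the column. The cell-free wells give a reasonable measure of sticking to gelatin, while the coverage check guards against losing cells during rinsing.

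Fixation is harder to dismiss. It preserves the appearance of a monolayer and some binding sites, but it modifies surface proteins and stops the cells from clustering receptors, secreting or reshaping their membranes on contact. A vigorously moving worm may need those responses to stay attached. It might also stick to residual reactive groups, so the error could run in either direction. Subtracting the gelatin background corrects neither effect, and four batches could agree closely on the wrong fraction.

The worm's own surface matters too. In blood it is continuously bathed in plasma proteins, including complement, whose C3 fragments can deposit on the sheath and plausibly bridge it to host cells. Plain RPMI supplies none of these, so low attachment could simply reflect a missing bridge. Omitting fixation alone would not solve this, and living endothelial cells would probably become stressed and begin detaching over 24 hours without serum or growth factors.

I am fairly confident that this plan risks giving a misleading baseline, although I cannot predict the size of the error. I would make two changes. First, use living, unstimulated monolayers in an endothelial medium that keeps them confluent throughout the incubation. Second, include human serum that has not been heat-inactivated, using the same pool and concentration in the cell-free wells. I am surer of the need for living cells than of how much complement will contribute.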